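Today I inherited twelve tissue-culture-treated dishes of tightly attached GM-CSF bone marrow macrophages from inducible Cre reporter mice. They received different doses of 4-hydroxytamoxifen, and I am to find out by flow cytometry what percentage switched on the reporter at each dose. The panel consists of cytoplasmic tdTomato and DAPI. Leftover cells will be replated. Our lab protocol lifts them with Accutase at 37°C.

I'll use the warm Accutase protocol as written. The time to worry about it is when the result depends on antibody staining intensity at the cell surface. Digestion at 37°C can dim CD11b on these macrophages, probably through proteolysis, and for that readout I would stop after ten minutes at room temperature and gently scrape off the rest.

My signal, though, is tdTomato in the cytoplasm, where an enzyme outside an intact cell cannot reach it. DAPI exclusion depends on membrane integrity, and none of my gates uses a surface antibody. What I need from this harvest is a representative suspension that is healthy enough to replate, and warm digestion is a reasonable way to get one.

So I'll rinse with PBS free of calcium and magnesium, incubate with Accutase for the usual time, and collect into serum-containing medium, gently scraping any cells that stay behind. After washing, I'll set aside the cells for replating and add DAPI to the remainder. Then I'll gate live singlets, set the tdTomato threshold using reporter-negative cells, and plot percent positive against dose.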